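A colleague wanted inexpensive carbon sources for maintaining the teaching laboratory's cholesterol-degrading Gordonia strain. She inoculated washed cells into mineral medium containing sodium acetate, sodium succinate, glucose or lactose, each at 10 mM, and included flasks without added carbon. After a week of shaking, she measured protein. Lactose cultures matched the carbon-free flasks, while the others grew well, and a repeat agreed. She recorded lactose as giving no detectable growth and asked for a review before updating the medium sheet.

Bacteria that can degrade a poorly soluble steroid sometimes grow on it only with a suitable carrier, and the right one varies with the strain and the steroid. Had her blank flasks contained cholesterol or testosterone, I would have asked for parallel cultures with methyl-β-cyclodextrin, with tyloxapol and with neither before accepting the entry.

Although this organism is a steroid degrader, her experiment contains no steroid. It compares two sugars and two simple salts, which need no solubilizer. Adding carriers to the lactose flasks would address a problem that they do not have.

Her routine analysis is appropriate. She should subtract the mean protein in the carbon-free flasks from the mean for each substrate and judge the difference against the variation among replicates. Growth on the other three compounds shows that the inoculum was viable and the mineral base adequate, and the repeat supports the lactose reading.

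I would approve the entry as "no growth detected on 10 mM lactose after seven days." She can choose among the remaining substrates by yield and price.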